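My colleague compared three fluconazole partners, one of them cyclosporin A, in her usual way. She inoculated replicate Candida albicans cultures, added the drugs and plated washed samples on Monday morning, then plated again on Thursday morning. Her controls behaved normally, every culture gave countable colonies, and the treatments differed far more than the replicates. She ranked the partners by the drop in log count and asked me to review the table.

Colonies come from cells alive at sampling, including descendants of those that survived the initial kill. A ranking made after one day can therefore flatter a partner such as cyclosporin A, whose cultures may recover by day three. Monday morning to Thursday morning is 72 h, however, so her counts already include any such recovery. Her calculation, log₁₀(starting count) − log₁₀(final count), is the right one, and the differences are clear. I told her to report the ranking as it stands, with the doses and exposure time.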